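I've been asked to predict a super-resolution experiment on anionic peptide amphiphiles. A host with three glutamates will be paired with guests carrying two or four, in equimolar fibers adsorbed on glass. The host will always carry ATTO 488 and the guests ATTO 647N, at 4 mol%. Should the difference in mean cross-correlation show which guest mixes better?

The comparison relies on a shared modification dropping out when I subtract. That only works if it affects both sides equally, yet added bulk or charge can matter much more to one molecule than to another. In fission yeast, tagging a wall-building enzyme partly repairs a division mutant. Normal cells have nothing to repair, so the same tag in both strains shrinks the apparent defect.

My two guests might likewise respond unequally to their dye. The gap could widen, close or reverse, and the yeast can't tell me which. I might credit glutamates with a dye's effect.

In cationic amphiphiles, swapping Cy3 and Cy5 can shift the mean and distribution of cross-correlation, even at 5 mol% far from the β-sheet segment, probably by upsetting packing forces. With my materials that is only a suspicion, so I'll image both assignments and keep their distributions separate. If swapping moves the mean about as much as the guests differ, I won't rank from images. My ranking will rest on unlabeled fibers, seeking agreement between nonadditive circular dichroism and converging hydrogen/deuterium exchange rates of host and guest.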